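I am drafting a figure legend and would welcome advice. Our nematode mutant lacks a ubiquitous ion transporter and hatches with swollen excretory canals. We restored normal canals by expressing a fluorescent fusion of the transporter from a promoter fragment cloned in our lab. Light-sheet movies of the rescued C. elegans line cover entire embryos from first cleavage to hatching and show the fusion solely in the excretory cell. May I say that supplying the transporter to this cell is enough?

Rescue arises from protein supplied wherever a promoter is active before scoring. It can mislead when a supposedly excretory promoter, such as pgp-12 or glt-3, also operates in other embryonic tissues. One then turns to the T28H11.8 promoter or to cell-specific depletion.

Your movies already cover the whole embryo, throughout the relevant period, in the very line that was rescued. The ordinary conclusion therefore holds. Measure canal width blind in newly hatched wild-type, mutant and rescued larvae, include representative movie frames, and state that excretory cell expression is sufficient.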